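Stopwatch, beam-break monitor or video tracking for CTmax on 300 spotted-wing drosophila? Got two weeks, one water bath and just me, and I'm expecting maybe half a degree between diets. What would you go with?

I'd film them and score the endpoints by eye from the recordings. For 300 flies that is a day or two of viewing, whereas setting up and validating tracking could swallow one of your two weeks. Video also lets you score blind, which matters for half a degree.

1. Spend the first two days on practice runs. Put flies singly into small, watertight glass vials with an aspirator, avoiding CO2, and submerge them in a rack against a diffuse white light. A phone with locked focus and exposure will do if you can see their legs.
2. Run 15 batches of 20, three a day. Hold for five minutes at 25 °C, then ramp at 0.25 °C/min until all are down, which should take about an hour. Swap in cool water between runs to save time.
3. Balance diets and sexes within every run, with coded vials in random positions. Keep age consistent, say four to six days, and take flies off food just before loading.
4. Keep a thermocouple in an empty vial with its display in the frame, so there is nothing to synchronise afterwards.
5. Define CTmax as the temperature at which a fly falls and never rights itself. Tap the rack every 30 seconds above about 34 °C to distinguish resting from knockdown. Scrubbing backwards from the end is the quickest way to score.
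6. Analyse diet and sex with run as a block and rearing vial as a random effect. Use several rearing vials per diet, ideally eight or more.

With two diets and a standard deviation near 1 °C, about 65 flies each gives 80% power, so 150 each leaves room for vial effects.

A stopwatch is a sound fallback if filming through the bath is poor, using about ten coded flies per run. I'd choose tracking only if your lab already has it validated for flies on ramps, since settings from constant-temperature assays may count bubbles as movement and inflate CTmax. Beam breaks come last, because they record when walking stops and standard monitors can't be immersed.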